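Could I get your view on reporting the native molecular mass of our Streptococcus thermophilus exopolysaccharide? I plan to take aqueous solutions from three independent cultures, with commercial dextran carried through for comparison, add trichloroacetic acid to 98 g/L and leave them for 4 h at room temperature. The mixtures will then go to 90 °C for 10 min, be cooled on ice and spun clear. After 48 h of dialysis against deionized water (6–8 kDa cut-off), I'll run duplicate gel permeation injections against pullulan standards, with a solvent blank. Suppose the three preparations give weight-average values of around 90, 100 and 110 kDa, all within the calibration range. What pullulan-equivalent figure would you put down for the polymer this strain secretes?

Let's start with what the trichloroacetic acid does besides precipitating protein. At 98 g/L we have 0.6 M of a fairly strong acid, so the pH is below 1. Four hours at room temperature is comparatively mild, but we then heat to 90 °C with the acid still present. Those are conditions for partial hydrolysis of polysaccharides.

How much cutting would matter? Suppose we start at 1,000 kDa, or about 6,000 sugar residues. With random scission, breaking only about 0.3% of the backbone bonds brings the weight average to around 100 kDa. As a rough estimate, ten minutes in this hot acid could break tenths of a percent to several percent, and more of any furanosidic linkages. So the likely damage is ample to set the size we measure, and identical treatment would explain why three cultures agree.

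Would the dextran warn us? It might, if we compare it with untreated dextran, but its α-1,6 bonds are relatively resistant to acid, and a shorter chain takes fewer hits. Its survival would not clear our polymer. The pullulan standards never see the acid, so nothing cancels there.

We then spin and dialyse. We could lose some polymer with the protein pellet, and the smallest fragments will leave through the membrane. Those losses are probably secondary, and dialysis would hide evidence of cleavage while retaining the larger pieces.

So we shouldn't put down a native figure from these data. We can record about 100 kDa (SD 10), pullulan-equivalent, for the material after hot acid treatment, but the secreted polymer is probably larger, possibly severalfold or more, and we can't back-calculate it. Let's split a preparation between this procedure and cold acid precipitation followed by prompt neutralisation and dialysis, with an acid-free aliquot alongside. Any necessary heating should happen near neutral pH. If the two gentle preparations agree, we report their value.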